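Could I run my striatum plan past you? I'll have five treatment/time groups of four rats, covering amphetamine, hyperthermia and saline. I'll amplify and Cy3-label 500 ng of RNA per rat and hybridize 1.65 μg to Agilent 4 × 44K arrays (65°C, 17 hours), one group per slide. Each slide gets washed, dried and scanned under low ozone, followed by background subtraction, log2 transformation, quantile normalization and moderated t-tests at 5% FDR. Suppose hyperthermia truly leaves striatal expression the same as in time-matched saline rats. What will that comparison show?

One group per slide catches my eye, because hyperthermia versus saline is then also one slide versus another. Would the processing rescue that? Low ozone limits dye damage, and quantile normalization matches overall distributions, but probe-specific differences from hybridization and washing survive both. All four rats share their slide's shifts, so the t-test counts those as treatment effects, and across tens of thousands of probes even small shifts can pass. I'd expect false hits, possibly many, despite the 5% FDR. Batch correction couldn't separate slide from treatment afterwards, either. So put rats from four different groups on each slide, rotating the omitted group, randomize positions, and include slide in the model.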